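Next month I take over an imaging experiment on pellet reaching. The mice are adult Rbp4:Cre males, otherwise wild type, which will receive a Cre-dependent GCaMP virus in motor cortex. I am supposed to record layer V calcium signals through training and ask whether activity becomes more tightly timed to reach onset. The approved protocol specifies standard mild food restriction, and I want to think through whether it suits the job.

My data will come from averaging fluorescence over many reaches, and those reaches come from a healthy mouse that wants pellets. I therefore need dependable motivation on a diet the animals tolerate.

The driver's name does remind me of an exception. Rbp4:Cre recombines in liver as well as cortex, and when it switches on MEK1(S217/221E), the mice have enlarged livers. There are anecdotes of such mutants sickening and dying under mild restriction, with the cause still unidentified. With them I would fast for only 2-4 hours before a 5-minute session, without counting on that to prevent deaths.

My mice have normal MEK1. Cre in their livers has no activating transgene to switch on, and the indicator is delivered locally to cortex. The concern does not apply.

I will let them recover fully from surgery, take free-feeding baseline weights, and then weigh and inspect them daily against our usual limits. Standard mild restriction goes ahead as approved.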